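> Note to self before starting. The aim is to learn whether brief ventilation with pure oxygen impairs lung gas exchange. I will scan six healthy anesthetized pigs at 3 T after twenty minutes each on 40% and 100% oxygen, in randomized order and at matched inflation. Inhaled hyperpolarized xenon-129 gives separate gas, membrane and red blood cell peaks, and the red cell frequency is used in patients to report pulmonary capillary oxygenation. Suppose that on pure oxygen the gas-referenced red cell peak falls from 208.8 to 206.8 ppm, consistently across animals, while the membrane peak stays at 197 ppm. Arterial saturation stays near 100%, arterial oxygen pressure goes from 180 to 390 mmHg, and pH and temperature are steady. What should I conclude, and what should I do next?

My first temptation is to read the 2 ppm fall as capillary deoxygenation. From what I know of human blood, though, the whole saturation range spans about 5 ppm, so this would be a substantial desaturation. Could that happen where the xenon is?

Alveolar oxygen should rise from roughly 235 to 670 mmHg, so blood passing ventilated alveoli should saturate sooner. Absorption collapse is plausible within twenty minutes, but collapsed alveoli receive no xenon, leaving their blood largely invisible. The extra 210 mmHg of arterial oxygen also adds about 0.6 mL/dL, raising venous saturation around five points at steady cardiac output. The blood I observe should therefore be better oxygenated.

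Could paramagnetic oxygen move my reference? That effect should be a few tenths of a ppm and should move the membrane peak too, so I drop it. Steady pH and temperature remove those explanations, and randomized order argues against drift.

That leaves the calibration. The shift depends on xenon's interaction with hemoglobin, and my pigs sit near 209 ppm, whereas humans sit near 218. With such different baselines, I cannot assume that the oxygen response has the same size or even the same sign. A pig resonance that falls with rising saturation would fit, although it would need to be steep.

The blood gases need their own reading. The alveolar to arterial gap widens from about 55 to 280 mmHg, giving content deficits near 0.3 and 0.85 mL/dL. Assuming an arteriovenous difference of 4.5 mL/dL, shunt would rise from roughly 6% to 16%. Some collapse is thus a real possibility, but that estimate rests on assumed venous values and would not explain the peak.

I conclude that the shift does not demonstrate impairment, and I am fairly confident of that. A reversed response in pigs is my leading but unproven explanation. Next I will measure xenon spectra in pig blood equilibrated from venous oxygen tensions up to 670 mmHg, at 3 T and fixed temperature and pH, with human blood alongside as a positive control.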